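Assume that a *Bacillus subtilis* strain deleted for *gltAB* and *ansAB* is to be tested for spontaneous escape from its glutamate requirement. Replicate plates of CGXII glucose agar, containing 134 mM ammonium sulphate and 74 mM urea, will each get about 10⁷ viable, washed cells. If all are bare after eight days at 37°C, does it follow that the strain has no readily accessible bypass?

Colonies require an enzyme capable of the reaction, a mutation that recruits it, and a medium that yields such mutants. Bare plates implicate the first two only once the third is addressed. That matters for *gltAB* mutants on 25 mM ammonium sulphate, where an available aspartase bypass goes undetected.

Here, the agar already supplies the high ammonium and urea that reveal that route. Moreover, deleting *ansAB* removes the aspartase itself, and substrate cannot replace a missing enzyme. The ordinary inference follows, so report no readily accessible bypass, giving the medium and cell number.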